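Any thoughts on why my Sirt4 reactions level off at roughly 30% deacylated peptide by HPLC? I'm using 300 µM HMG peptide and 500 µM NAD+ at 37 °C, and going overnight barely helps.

My best bet is that Sirt4 is dying at 37 °C, inhibited by nicotinamide, or both. At the plateau you have made at least 90 µM nicotinamide, enough to inhibit Sirt4 strongly. It may be nearer 225 µM, because HMG peptide can also stimulate NAD+ hydrolysis without being deacylated. The excess may vary with sequence and conditions, so check the nicotinamide peak by HPLC. Split a stalled reaction, keep one portion untreated and give the others one addition each for another hour or two.

- Add fresh Sirt4. If only this restarts it, the enzyme has lost activity. Work at 25 to 30 °C with 10% glycerol and 1 mM TCEP, and add enzyme in portions.
- Add about 1 µM nicotinamidase. A restart indicates product inhibition, so include it from the beginning.
- Add 2 mM fresh, neutralised NAD+. Allowing for hydrolysis, you may have about 275 µM left, enough to continue but not to finish, and an old stock or contaminating activity could leave much less.

If none helps alone, try all three together. If the plateau still holds, suspect the peptide, since only part may be usable substrate. Check the leftover peak by LC-MS for dehydrated or otherwise altered HMG. The HMG group also has a stereocentre, so synthetic material can contain isomers of identical mass that react differently. Reaching the same 30% with tenfold less peptide would support a substrate problem and justify a new batch.

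For the next run, I'd use 100 µM peptide, 2 mM NAD+, 5 µM Sirt4 and nicotinamidase at 25 °C.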